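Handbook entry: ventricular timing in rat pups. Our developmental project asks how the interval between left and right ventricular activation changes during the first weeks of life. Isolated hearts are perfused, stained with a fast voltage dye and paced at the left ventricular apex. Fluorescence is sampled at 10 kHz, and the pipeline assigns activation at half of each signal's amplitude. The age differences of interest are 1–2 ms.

A pup's right ventricular wall is thin enough that septal fluorescence may show through, and it changes with growth. An optical error could therefore pass for a developmental trend. In mice, a slow second upstroke phase, probably septal, can delay half-amplitude timing by about 2 ms. That estimate is tentative and may not transfer to rats.

1. Map the shapes of minimally filtered upstrokes at each age. Flag fast rises followed by slow climbs, because the extra amplitude delays the halfway point.
2. Reassign activation everywhere to the Savitzky–Golay derivative peak, using the shortest stable window. Check that it marks the initial fast rise, which is less affected by the late component.
3. Recompute each interval and compare the age trends under both criteria. Retiming removes only about half the error in mice, so a surviving millisecond remains doubtful.
4. Measure the error at each age instead of borrowing a correction. Subtract the time of the steepest unipolar electrogram downstroke from the mean nearby optical time, separately for each region and shape.
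5. Without electrodes, present both trends and leave small lags in flagged regions uninterpreted, since they may be wholly artifact.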